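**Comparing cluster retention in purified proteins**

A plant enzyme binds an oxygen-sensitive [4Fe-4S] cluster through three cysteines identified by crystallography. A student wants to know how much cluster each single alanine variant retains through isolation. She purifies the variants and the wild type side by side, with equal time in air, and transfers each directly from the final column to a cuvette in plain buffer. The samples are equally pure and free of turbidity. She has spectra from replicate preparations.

Divide each variant's A410/A280 by the A410/A280 of the wild type purified alongside it. Absorbance at 410 nm follows the cluster, while absorbance at 280 nm approximately corrects for protein concentration. Subtract the buffer blank first, calculate the ratio for each preparation, and report the mean and spread. A value of 0.5 would mean roughly half as much cluster per protein as the wild type retains.

Such comparisons can mislead when proteins have first been incubated anaerobically with excess iron and sulfide. That treatment can apparently fill a weakened site, making a variant that lacks one ligand look almost normal. An earlier spectrum is then needed to reveal the defect. These samples, however, went directly from column to cuvette, so nothing has replaced the cluster they lost.

The student can therefore read her ratios at face value. The ligands are already known, and she needs no double or triple substitutions to measure retention in the singles. She should label the result as estimated relative occupancy after purification, because absorbance alone establishes neither cluster type nor catalytic activity.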